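Counting actin cups is meant to tell you how much fluid a Hydra's cells are swallowing. Add gadolinium and the cups multiply, but dye-filled vesicles show no clear rise. Perhaps the cups abort, or perhaps the dye fails to reveal the vesicles. Nobody knows. The general point is that counting things begun doesn't tell you how many get finished.

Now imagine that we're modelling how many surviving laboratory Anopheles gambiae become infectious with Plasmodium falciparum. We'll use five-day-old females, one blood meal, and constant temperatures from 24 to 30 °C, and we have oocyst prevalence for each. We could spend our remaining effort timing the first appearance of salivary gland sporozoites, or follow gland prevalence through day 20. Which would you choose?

Notice what the first option assumes: that everything under way will finish, and we need only ask when. If some starters drop out, such a model credits them all anyway. Our oocysts are the cups, and infected glands are the filled vesicles. We would see sporozoites arrive early in the heat, apply that speed to every infected mosquito, and exaggerate the danger at the hot end.

Hydra can't tell you where the losses begin. You have to know that, in this pairing, nearly all oocyst-positive mosquitoes become gland-positive at moderate temperatures, and that above 28 °C this conversion collapses. At 30 °C, on limited evidence, about one in seven makes it, however fast the successful parasites develop.

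So follow the glands. Dissect 10–60 mosquitoes a day until the curve flattens, using larger samples and one-degree spacing near the top. Then fit the infectious fraction as oocyst prevalence, times conversion, times the fraction of successful infections completed by that day, and let each term depend on temperature separately.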